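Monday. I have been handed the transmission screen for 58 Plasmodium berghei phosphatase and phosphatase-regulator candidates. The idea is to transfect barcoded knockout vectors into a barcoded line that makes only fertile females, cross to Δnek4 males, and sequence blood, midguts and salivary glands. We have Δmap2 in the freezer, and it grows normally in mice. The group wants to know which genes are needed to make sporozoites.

The freezer stock is tempting, but healthy blood growth tells me nothing about what its mutation does after fertilization. Crossed to Δnek4, Δmap2 tends to give a tidy 50% of barcodes in blood, then a lower, unstable share in oocysts and gland sporozoites. I would be screening on top of a possible second defect, so I will request Δhap2.

That preference rests on thin evidence, which means I need a pilot all the way to glands. Each mutant has one background and one target barcode, so background / (background + target) reads should stay at 50%. I will calculate it per replicate in drug-selected blood, day 12 midguts and day 21 glands. Blood sets my expected scatter. If the mosquito values sink or spread, I change the line.

Then I can run two pools of 29, each with four replicates of about 50 mosquitoes. I will compare target frequencies with the fed blood, leaving background reads out, although that cannot undo genetic interactions. Hits will need clonal knockouts, and unchanged targets may simply have been rescued by the male's allele.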